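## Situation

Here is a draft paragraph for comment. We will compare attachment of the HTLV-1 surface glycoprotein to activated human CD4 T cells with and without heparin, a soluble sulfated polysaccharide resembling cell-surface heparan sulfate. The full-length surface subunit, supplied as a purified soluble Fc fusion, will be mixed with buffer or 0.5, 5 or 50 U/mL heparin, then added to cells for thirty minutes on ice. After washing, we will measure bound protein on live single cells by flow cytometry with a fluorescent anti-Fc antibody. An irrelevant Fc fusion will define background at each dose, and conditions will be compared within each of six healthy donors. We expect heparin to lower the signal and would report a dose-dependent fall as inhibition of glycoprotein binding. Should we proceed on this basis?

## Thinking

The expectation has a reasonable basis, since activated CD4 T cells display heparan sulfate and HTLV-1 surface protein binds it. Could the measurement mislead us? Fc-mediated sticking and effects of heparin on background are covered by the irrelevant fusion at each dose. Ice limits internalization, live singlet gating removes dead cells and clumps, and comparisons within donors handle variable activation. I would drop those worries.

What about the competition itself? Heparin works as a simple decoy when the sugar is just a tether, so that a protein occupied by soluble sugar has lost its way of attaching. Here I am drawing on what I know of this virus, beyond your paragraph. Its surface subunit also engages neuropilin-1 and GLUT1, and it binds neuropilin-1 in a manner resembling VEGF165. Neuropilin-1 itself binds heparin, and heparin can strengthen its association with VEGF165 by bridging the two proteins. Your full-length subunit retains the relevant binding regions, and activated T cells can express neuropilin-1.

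Does that give a reason to expect bridging to outweigh competition here? Your ligand is a purified soluble protein, mixed with heparin before it meets the cells. Its sugar-binding sites are freely accessible, with no infected cell surface or surrounding matrix to shelter them or offer a large adhesive scaffold. The activated cells already carry heparan sulfate, and a site occupied by soluble heparin cannot also bind those chains. Your doses are roughly 3 to 300 micrograms per millilitre, so the upper ones should put heparin in large molar excess over a usual staining concentration of fusion protein. That favours each partner carrying its own chain and works against bridging. The other receptors are therefore mainly a reason why some binding may remain at the top dose.

Such a plateau would not harm your claim. You propose to report inhibition of glycoprotein binding, without naming a receptor or saying anything about infection, and the assay measures exactly that. The buffer condition, three doses and matched background controls are enough to show it within each of the six donors.

I expect a dose-dependent fall, though I cannot say how deep it will be. Proceed as written, and report such a fall as inhibition of glycoprotein binding.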